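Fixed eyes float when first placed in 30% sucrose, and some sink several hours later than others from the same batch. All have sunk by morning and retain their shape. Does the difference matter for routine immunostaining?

No, a few hours' difference doesn't matter for routine immunostaining. Eyes sink as sucrose replaces their water, and the rate varies with size, attached fat, trapped bubbles and any nick in the cornea. Since yours have all sunk and kept their shape, they are ready to embed.

Keep giving the whole batch the same overnight soak at 4°C, as the early sinkers come to no harm by waiting. Before freezing, blot off the excess sucrose and let the eyes sit in embedding medium for 15 to 30 minutes, which helps stop the tissue pulling away from the block during cutting.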